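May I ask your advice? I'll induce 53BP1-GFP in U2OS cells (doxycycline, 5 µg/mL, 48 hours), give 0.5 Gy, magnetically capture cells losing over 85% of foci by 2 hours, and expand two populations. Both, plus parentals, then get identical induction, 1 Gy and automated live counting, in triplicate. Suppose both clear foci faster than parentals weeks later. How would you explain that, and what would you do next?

A selected cell experiences two days of doxycycline, a modest radiation dose, imaging and capture, followed by weeks of division. By retesting, its original breaks, handling stress and cell-cycle position have long passed, and newly made reporter meets newly made damage. Temporary advantages could determine which cells were captured, but are unlikely to persist through so many generations in two populations.

The GFP fusion might behave differently from native 53BP1. However, parentals carry the same fusion and receive the same induction, so its presence alone cannot explain the difference. An artefact would require an inherited difference in reporter abundance or stability, large enough to alter focus turnover or make foci drop below the counting threshold early. That is possible, but dimmer expression would probably also show up as lower nuclear fluorescence or fewer initial foci, both checkable in the existing images. Nothing described points to either.

The likeliest explanation is that the parental culture contains heritable variation in 53BP1 focus resolution, and capture enriched the fast cells. Persistence for weeks, in both populations and at a different dose, supports this, although it does not distinguish genetic from stable epigenetic variation or establish faster break rejoining.

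The next step is to compare reporter levels, initial focus counts and cell-cycle profiles, then irradiate uninduced cells and follow endogenous 53BP1 and γH2AX by immunostaining. If the advantage holds, a neutral comet assay at a suitably higher dose can test physical repair, and sequencing with expression profiling of both populations can identify shared causes.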